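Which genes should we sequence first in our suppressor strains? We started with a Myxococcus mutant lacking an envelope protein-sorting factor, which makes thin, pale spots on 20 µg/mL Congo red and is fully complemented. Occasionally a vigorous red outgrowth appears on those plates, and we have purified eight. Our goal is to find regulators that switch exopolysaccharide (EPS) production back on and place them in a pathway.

Your suppressors arose as vigorous growth out of thin spots, which suggests that the plates selected for Congo red resistance. Ordinary staining levels can inhibit envelope mutants. EPS may never have been switched off, and complementation cannot tell you, since it restores tolerance as well. Your pathway could end up describing dye resistance.

Before choosing genes, establish what was suppressed. Plate triplicate tenfold dilutions of wild type, original mutant and suppressors with and without dye. Calculate each strain's efficiency as its viable count per mL on dye over its count without dye.

Also grow them on separate 0.5% agar plates with 50 µg/mL calcofluor white or 20 µg/mL trypan blue, checking for comparable growth and a poorly stained EPS-negative control.

If the original mutant stains normally but plates badly on Congo red, and the suppressors recover survival, investigate envelope changes. Pursue EPS regulators if both alternative stains are weak in the mutant and recover in the suppressors. Both traits may change, and precedent is too slight to predict which you will find.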